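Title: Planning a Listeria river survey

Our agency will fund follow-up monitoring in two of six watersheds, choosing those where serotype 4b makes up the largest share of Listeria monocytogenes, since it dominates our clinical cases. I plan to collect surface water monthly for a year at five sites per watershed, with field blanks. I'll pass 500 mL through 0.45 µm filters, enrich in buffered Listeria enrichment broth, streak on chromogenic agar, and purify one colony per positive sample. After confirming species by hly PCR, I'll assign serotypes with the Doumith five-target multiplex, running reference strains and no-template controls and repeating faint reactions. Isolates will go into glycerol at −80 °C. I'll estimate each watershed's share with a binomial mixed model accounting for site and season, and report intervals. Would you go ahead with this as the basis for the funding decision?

The funding decision depends on a 4b cell in the river ending up recorded as 4b. Filtration is unlikely to distort this, since a 0.45 µm membrane should retain the serotypes similarly. Enrichment is less neutral, because strains compete and other Listeria species can overgrow L. monocytogenes. However, there is no firm reason to expect this broth to penalise 4b differently among watersheds. Picking one colony loses minority strains within a sample, but still gives a usable share among recovered isolates. The hly PCR is a reasonable species check.

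The larger risk comes when bands are translated into serotypes. The Doumith multiplex detects lineage-associated genes, not the antigens themselves. Its IVb pattern combines 4b with 4d and 4e, which is usually tolerable because those serotypes are uncommon. More seriously, some true 4b strains give other patterns. The variant called IVb-v1 carries lmo0737, normally a marker of serogroups IIa and IIc, alongside the usual IVb bands, so it may be scored as mixed or untypeable. Lineage III strains of serotype 4b can lack the IVb markers and give only the genus band. Both kinds can be well represented in surface water.

These isolates would pass hly confirmation and enter the denominator while dropping out of the numerator. Because local livestock, wildlife and resident clones differ, the loss could vary among watersheds and reorder the ranking. Standard reference strains would behave normally, repeat reactions would reproduce the same patterns, and the mixed model would place intervals around the wrong proportions. The distinction also matters clinically, since IVb-v1 causes outbreaks, whereas lineage III rarely causes human illness.

The survey should go ahead with one change: sequence the archived isolates before ranking, counting lineage I 4b, including IVb-v1, as the clinically relevant group and reporting lineage III separately. With at most 360 isolates, this is a bounded task. The multiplex's blind spots are quite certain, while the risk that they would change the two winners is moderate.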